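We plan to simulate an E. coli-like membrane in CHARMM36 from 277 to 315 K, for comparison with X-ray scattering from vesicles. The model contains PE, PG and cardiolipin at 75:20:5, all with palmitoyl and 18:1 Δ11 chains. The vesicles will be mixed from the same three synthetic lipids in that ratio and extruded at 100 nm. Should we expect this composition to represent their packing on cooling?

So short a lipid list invites the question of what was discarded, since removing diversity can ease packing. When a natural extract is reduced to its dominant chains, it can become too ordered in the cold, probably in part for that reason. Preserving saturation, even through a lipid without saturated chains, and replacing Δ11 with Δ9 can compensate, though findings vary and such reductions need checking against the full composition.

That error requires a sample more varied than its model. These vesicles contain exactly the simulated species, so nothing has been discarded and saturation already matches. Expect both to thicken and lose area on cooling, possibly with gelling. Keep the Δ11 chains and the stated ratio, and check against the scattering as planned.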